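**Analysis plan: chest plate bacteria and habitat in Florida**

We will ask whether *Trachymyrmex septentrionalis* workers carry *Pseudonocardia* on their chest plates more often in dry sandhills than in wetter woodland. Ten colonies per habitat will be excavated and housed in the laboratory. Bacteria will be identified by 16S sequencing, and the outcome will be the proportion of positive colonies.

Foragers and newly emerged workers will be preserved at excavation. Their dissected plates and guts will be sequenced separately, uncultured and alongside blanks.

Sampling after rearing could distort the outcome, because captive Panamanian fungus farmers can bear plate bacteria not found on wild workers. Whole-ant extracts could also mislead, since nearly identical *Pseudonocardia* occupy the gut in some species and the plates in others. Whether Florida ants behave similarly is unknown, so we will take the same precautions. Only detections on field workers' plates will count toward the habitat comparison.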